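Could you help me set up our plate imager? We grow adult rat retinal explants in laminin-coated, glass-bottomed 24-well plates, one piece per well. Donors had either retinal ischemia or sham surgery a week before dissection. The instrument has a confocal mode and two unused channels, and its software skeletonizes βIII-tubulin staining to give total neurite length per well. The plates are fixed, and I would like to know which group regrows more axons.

Use one spare channel for GFAP. More Müller cells and astrocytes leave ischemic explants, and some express βIII-tubulin, so the software can trace their processes as extra neurites even when axon growth is unchanged.

Replace total length with crossings of a contour 200 µm outside each explant. Blind to group, accept only thin, continuous fibers that are tubulin-positive and GFAP-negative, since glia may reach the contour too. Inspect overlaps in confocal mode, because subtracting the GFAP channel would discard axons lying on glia. Average wells within each donor before comparing groups.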